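Breeders validate DNA-based predictions of livestock merit by estimating their genetic correlation with real performance. The predictions can contain noise, probably from pedigree and genotype errors. A model that sets this noise to zero must count it as genetic variation, which should shrink the correlation.

Microscopists identify molecular shapes by matching scanned images to motionless templates. When a molecule moves between scan lines, the match accommodates its ragged outline with a false tilt or conformation. In each case, adjustable quantities pay for an untested restriction.

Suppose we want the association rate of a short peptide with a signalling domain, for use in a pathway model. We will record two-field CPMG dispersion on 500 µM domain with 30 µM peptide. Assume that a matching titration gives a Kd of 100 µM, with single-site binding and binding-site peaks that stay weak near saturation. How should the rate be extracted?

Conventional dispersion analysis carries a restriction too: both states share one transverse relaxation rate, R2. If that is false, other parameters move to cover the difference. The weak peaks suggest exchange among bound conformations, which raises bound R2 even with a small, weakly held peptide. This extra relaxation corresponds to the ignored noise or motion, and the bound population, pB, takes the error. In this system pB falls, so Kd can be about tenfold high while the shift differences, |Δω|, remain correct. Association would look much too slow.

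Instead, fix pB from the titration. With total concentrations P and L, and S = P + L + Kd,

pB = [S − √(S² − 4PL)]/(2P) ≈ 0.050.

Fit both fields with the Bloch-McConnell equations, floating free and bound R2 separately and sharing one exchange rate, kex. Then calculate koff = (1 − pB)kex and kon = koff/Kd.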